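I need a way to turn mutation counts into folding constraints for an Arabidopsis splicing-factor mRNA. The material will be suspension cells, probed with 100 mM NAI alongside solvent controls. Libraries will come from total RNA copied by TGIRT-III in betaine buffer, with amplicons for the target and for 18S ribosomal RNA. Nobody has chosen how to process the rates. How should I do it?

I'll be translating four types of measurement into one currency. If the types have different yields, a single conversion makes the lowest-yielding one look inactive. For folding, inactive means paired, so I'd risk burying that base in invented helices.

Which base it is has to come from experience. With NAI and TGIRT-III, the limited evidence points to adenine, despite its strong showing in other SHAPE protocols. I'll expect it to be faint, and won't equate that with pairing.

I'll start with treated-minus-control rates wherever both libraries reach 1,000 reads. In 18S, I'll check whether exposed, unpaired adenines trail the other bases, and whether they stand above paired adenines. Weak but informative adenines would justify trying a separate scale for each base, while uninformative ones would go unconstrained. Since these adjustments are untested, I'll apply one to my target only if it improves the 18S model.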